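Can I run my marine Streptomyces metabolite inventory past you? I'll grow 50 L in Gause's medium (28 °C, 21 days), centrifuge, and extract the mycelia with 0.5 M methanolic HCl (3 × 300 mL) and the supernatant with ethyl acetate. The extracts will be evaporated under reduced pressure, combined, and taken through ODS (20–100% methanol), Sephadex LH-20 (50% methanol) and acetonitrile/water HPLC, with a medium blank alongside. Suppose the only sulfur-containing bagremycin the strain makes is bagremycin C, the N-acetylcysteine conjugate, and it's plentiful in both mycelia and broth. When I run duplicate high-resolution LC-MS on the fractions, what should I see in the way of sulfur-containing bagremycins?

The methanolic HCl stands out, because the N-acetylcysteine in bagremycin C carries a free carboxylic acid. Methanol with 0.5 M HCl is an esterification reagent, and it works over hours at room temperature. Water from the wet mycelia will limit conversion somewhat, but methanol is in large excess, and three extractions followed by evaporation without neutralising give plenty of contact. I'd expect a substantial share of the mycelial compound to become its methyl ester.

Whatever the ethyl acetate recovers from the broth escapes that treatment and should remain mostly the free acid, although recovery will depend on pH. Once you combine the extracts, you lose track of which form came from where.

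So you should see at least two sulfur-containing bagremycins: bagremycin C and its methyl ester, heavier by 14.016 Da (CH₂) and eluting later on reverse phase. Prolonged acid exposure could add some cleavage products. The ester will look like a real second metabolite, since it will appear in both LC-MS runs and be absent from the medium blank, which has no bagremycin C to esterify.

I'd extract a portion of fresh mycelia with neutral acetone or acetonitrile and analyse it without methanol, where the ester should be absent. Extracting another portion with HCl in CD₃OD should shift the ester up by 3.019 Da, confirming that its methyl group came from your solvent.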